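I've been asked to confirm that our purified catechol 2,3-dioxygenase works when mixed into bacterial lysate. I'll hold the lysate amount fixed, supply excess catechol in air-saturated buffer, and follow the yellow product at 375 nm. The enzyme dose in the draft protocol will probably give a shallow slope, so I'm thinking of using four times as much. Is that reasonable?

When would extra enzyme backfire? It does with iron-deficient isoprene monooxygenase oxygenase, which depends on lysate for its partner proteins and can give a lower total rate at a higher dose. Catechol 2,3-dioxygenase, however, works alone and needs no protein from the lysate. With substrate in excess, four times the enzyme should give about four times the net initial rate, which is just what I want. I'll use the larger amount, subtract a lysate-only blank, and read the early, straight part of the trace.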